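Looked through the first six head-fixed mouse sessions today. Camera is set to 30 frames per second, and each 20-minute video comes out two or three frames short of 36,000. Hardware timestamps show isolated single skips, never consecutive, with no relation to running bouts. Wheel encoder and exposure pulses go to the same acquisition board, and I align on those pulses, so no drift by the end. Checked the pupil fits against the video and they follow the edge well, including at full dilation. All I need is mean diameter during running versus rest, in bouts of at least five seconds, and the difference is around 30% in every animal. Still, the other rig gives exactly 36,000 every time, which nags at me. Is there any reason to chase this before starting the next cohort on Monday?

No, go ahead on Monday. Three frames in 36,000 is less than 0.01% of a session, and a skip costs one sample out of at least 150 in a bout, which cannot produce or hide a 30% difference.

Dropped frames would matter if they shifted the video against the encoder or clustered during running, and you have ruled out both. You have also confirmed that the fits hold at full dilation. Occasional single skips are common with camera acquisition, and the other rig may simply stop after a fixed frame count, so its exact total is no reason to distrust this one.

Keep the settings and pulse alignment as they are, and note the skip count for each session. I'd only look again if you began seeing runs of consecutive drops or losses approaching 1%.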